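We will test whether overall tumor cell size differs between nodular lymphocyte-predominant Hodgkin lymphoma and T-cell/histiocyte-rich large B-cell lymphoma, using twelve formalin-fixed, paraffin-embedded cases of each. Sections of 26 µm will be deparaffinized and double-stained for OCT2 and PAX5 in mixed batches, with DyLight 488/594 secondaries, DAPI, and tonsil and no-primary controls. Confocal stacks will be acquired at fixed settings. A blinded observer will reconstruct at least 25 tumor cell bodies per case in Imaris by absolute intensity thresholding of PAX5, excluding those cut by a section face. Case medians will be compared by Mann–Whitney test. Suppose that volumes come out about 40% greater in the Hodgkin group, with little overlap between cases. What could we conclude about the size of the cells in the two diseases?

The reading depends on what the thresholded signal outlines. PAX5 is a transcription factor confined essentially to the nucleus, so the surfaces built in Imaris will enclose nuclei and leave out the cytoplasm. OCT2 and DAPI are also nuclear, so no channel supplies a cell boundary. Nuclear volume cannot safely stand in for cell volume here, because the amount of cytoplasm may differ between the diseases, and cells with smaller nuclei could be just as large overall.

Blinding, mixed batches and little overlap between cases would support a real difference in the measured objects. With an absolute threshold, however, brighter PAX5 staining also gives larger objects, so we would confirm the nuclear difference against DAPI outlines. To measure whole cells, we would need to add a membrane marker such as CD20 and segment on that boundary.

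As planned, the result would indicate that PAX5-defined tumor nuclei are about 40% larger in volume in the Hodgkin group. It would not establish whether overall cell size differs.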